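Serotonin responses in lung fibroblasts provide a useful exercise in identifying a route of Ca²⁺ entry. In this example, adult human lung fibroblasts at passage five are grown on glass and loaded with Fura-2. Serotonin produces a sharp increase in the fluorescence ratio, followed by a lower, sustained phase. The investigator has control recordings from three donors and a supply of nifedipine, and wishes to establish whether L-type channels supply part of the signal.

A simple comparison of pretreated and untreated cells is unreliable here, because 1 µM nifedipine can itself evoke a Ca²⁺ signal in lung fibroblasts. If unobserved, a lasting elevation is absorbed into the baseline, while a transient one may deplete stores. Either can resemble blockade. The evidence is narrow, and not every culture need behave this way, so the size and duration of any effect must be measured locally.

1. Establish whether depolarisation admits Ca²⁺. Apply saline containing about 50 mM KCl, with equimolar removal of NaCl, and then verify responsiveness with serotonin. A response to serotonin alone makes an L-type contribution unlikely and leaves little reason to use nifedipine.

2. Observe the whole wash-in, since all later interpretation depends on it. Using unstimulated coverslips, acquire two minutes of drug-free baseline and continue for five to ten minutes in 1 µM nifedipine. Include identical vehicle runs. To limit photodegradation, shield the reservoir and collect brief ratio pairs at intervals of 5–10 seconds.

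3. Quantify the change in every cell as ΔR = R − R₀. Here R denotes the background-corrected 340/380 ratio and R₀ its mean before drug arrival. A true elevation exceeds vehicle changes and baseline noise, and combines increased fluorescence at 340 nm excitation with decreased fluorescence at 380 nm.

4. Where Ca²⁺ rises, reject nifedipine as a diagnostic tool. Arithmetic correction cannot reverse changes in stores or signalling. Depend instead on depolarisation and a blocker of another structural class, itself examined alone. Nickel is a poor substitute, being non-selective and weak against L-type channels at 10 µM.

5. Where Ca²⁺ remains steady, introduce serotonin while maintaining nifedipine. Compare the peak and sustained phase with vehicle runs from the same day, taking the coverslip as the unit of replication.

An L-type contribution is accepted when depolarisation evokes entry and a blocker without an effect of its own diminishes both this entry and the serotonin response. In other cases, Ca²⁺ removal and add-back should be used to investigate store-operated and TRP channels.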